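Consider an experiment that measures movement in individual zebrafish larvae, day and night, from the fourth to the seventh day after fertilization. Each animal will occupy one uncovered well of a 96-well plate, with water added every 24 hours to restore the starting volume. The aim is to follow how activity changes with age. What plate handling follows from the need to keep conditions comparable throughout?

Use optical adhesive film instead of refills, checking it first against open wells. Concentration equals salt divided by volume, so evaporation raises it and every refill drops it back. This oscillation plausibly underlies the weaker, shorter-lived behavior in open plates. Sealed larvae stay vigorous longer, without noticeable harm at these ages. Film also traps bubbles, so load spares and discard those wells. Since your own setup might gain little, record sealed and refilled siblings together through day 7. Choose film if survival, final-day activity and day/night contrast are no worse and enough wells remain.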